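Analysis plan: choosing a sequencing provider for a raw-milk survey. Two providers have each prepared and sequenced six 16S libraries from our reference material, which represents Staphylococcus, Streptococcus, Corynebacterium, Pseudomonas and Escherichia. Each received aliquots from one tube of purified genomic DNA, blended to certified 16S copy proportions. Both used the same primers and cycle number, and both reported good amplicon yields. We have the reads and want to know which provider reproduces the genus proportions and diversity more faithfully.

We will compare each provider's profiles directly with the certificate.

Cell breakage would be a concern if the providers had started from milk pellets. Bead-beating alone can give lower Staphylococcus and Streptococcus shares and lower Shannon diversity despite good yields. Pellets therefore call for 30 minutes with lysozyme and mutanolysin, 30 minutes with proteinase K, and beating at an intensity chosen on a whole-cell mock community. Labs report mixed results on this, so it should be checked with split samples when milk is extracted.

Here, both providers received the same purified DNA. There are no walls to break, and neither digestion nor a beating comparison is needed.

1. Process all reads through one pipeline and subsample to equal depth.
2. Calculate genus proportions, p, and effective Shannon diversity, exp(−Σ p ln p).
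3. Calculate each library's Bray–Curtis dissimilarity from the certified composition.
4. Prefer the provider with the smaller dissimilarity if the gap exceeds replicate variation. Otherwise, decide on cost and turnaround.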